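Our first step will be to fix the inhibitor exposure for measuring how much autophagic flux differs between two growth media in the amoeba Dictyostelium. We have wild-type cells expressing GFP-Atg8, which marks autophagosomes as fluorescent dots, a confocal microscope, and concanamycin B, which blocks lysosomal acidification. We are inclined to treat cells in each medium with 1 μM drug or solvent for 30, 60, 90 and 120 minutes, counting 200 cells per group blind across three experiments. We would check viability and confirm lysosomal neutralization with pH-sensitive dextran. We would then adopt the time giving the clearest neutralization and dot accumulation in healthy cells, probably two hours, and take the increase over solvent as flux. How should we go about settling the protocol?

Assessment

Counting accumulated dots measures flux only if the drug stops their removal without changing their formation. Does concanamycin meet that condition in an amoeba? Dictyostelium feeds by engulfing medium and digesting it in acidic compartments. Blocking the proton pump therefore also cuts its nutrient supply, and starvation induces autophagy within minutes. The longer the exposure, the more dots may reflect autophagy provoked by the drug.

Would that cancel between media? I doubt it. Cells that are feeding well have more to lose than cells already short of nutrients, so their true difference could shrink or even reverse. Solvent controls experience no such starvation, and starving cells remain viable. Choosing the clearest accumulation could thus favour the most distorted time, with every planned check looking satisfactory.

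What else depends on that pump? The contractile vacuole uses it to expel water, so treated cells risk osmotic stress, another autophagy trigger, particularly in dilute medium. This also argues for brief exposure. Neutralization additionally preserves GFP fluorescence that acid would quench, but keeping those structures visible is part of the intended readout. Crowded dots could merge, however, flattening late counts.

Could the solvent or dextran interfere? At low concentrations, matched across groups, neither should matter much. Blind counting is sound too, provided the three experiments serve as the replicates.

Yet all this assumes that the dots being counted are autophagic. The microscope sees only concentrated GFP-Atg8, and a drug that upsets feeding and water balance might also drive the reporter into aggregates or onto other membranes. Solvent subtraction would leave those in the result, and filming their appearance would not identify them. With only wild-type cells, nothing in the plan can tell. A mutant that cannot form autophagosomes would expose them, provided I judge its change with drug, since it may contain aggregates already.

I would therefore add a matched atg1 knockout carrying the same reporter to the whole time course, in both media. Adopt one exposure after lysosomal impairment and wild-type accumulation begin, but before the knockout responds or counts flatten, accepting a partial block. Confirm at that exact time that any knockout effect is too small to change the comparison. Because this cannot detect genuine autophagy provoked by the drug, check the final result with protease inhibitors calibrated likewise. I am confident in the control, though unsure how wide the window will be.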